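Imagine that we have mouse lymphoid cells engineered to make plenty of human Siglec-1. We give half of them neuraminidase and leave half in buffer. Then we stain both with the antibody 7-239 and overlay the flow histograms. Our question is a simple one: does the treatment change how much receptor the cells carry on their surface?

You should expect the treated histogram to move right, but that won't tell you there is more receptor. Sialic acids on these cells hamper this antibody, despite its nanomolar binding, most likely by lodging in the receptor's ligand site. Take them away and it stains better.

Now, another clone, 7D2, creeps up only slightly after the same treatment, which makes it a better, though rough, yardstick. So stain both samples with each clone in its own tube, compare treated with control, and judge abundance by 7D2.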